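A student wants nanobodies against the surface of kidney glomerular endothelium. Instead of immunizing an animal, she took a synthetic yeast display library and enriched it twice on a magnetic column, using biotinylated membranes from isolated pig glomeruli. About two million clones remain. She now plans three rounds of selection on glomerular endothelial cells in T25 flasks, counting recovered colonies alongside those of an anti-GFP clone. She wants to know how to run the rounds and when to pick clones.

**Question 1. Before every round, including the first, she should subtract the pool on decellularized matrix made by her own endothelial cells. Why?**

Glomerular membranes can carry basement membrane through fractionation, so her column may have retained more matrix binders than surface binders. Cultured cells deposit matrix too. Both kinds of clone will therefore stay in the flask and beat the anti-GFP control. Subtracting on plastic or collagen would leave out most matrix antigens.

**Question 2. How does she prepare the flasks and run a round?**

A week ahead, she grows cells to 90% confluence and cultures them for 4–6 more days with 500 kDa dextran sulfate. Recipes range from 5% to far less, so she checks tolerance. She decellularizes briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, without enzymes, rinses thoroughly, and confirms that matrix remains.

Working at 4°C in PBS with 1% BSA, she blocks a matrix flask and a normally grown, confluent flask for 30 minutes. She loads induced yeast onto the matrix at 0.85 × 10⁶ per cm², about 21 million per flask, which covers her diversity tenfold. After two hours of gentle rocking, she immediately moves the unbound yeast and two washes onto the cells. She rocks for two hours, washes three times, scrapes into SD-CAA, plates dilutions, and regrows the remainder. She scrapes and plates the matrix-bound yeast only to count them.

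**Question 3. When can she pick clones, and what must she still check?**

For each flask, recovery is yeast recovered divided by yeast applied. She picks once cell recovery is well above both matrix recovery and the anti-GFP control. She tests clones on both substrates, then as soluble proteins on live cells and kidney sections, since matrix binders also outline capillaries. Evidence for this approach is limited, and she can skip subtraction if her pool's matrix binding is already at background.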